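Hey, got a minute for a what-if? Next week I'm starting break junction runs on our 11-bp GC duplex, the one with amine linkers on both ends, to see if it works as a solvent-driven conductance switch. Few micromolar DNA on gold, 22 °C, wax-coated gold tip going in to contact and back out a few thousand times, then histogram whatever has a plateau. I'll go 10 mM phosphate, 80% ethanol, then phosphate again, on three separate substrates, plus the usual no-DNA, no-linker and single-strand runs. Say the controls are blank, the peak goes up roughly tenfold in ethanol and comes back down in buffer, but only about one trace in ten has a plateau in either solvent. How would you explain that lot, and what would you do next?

My first thought is the B-to-A transition. Lowering water activity with 80% ethanol favors A-form DNA, particularly in GC-rich sequences, and buffer restores B-form. That changes the stacking and electronic coupling between bases, so a reversible tenfold conductance change is plausible. Blank controls point to a linker-bound duplex, and recovery in buffer argues against permanent damage.

One plateau in ten traces doesn't trouble me. A molecule has to bridge both electrodes through fairly weak amine–gold contacts, and most pulls will miss. A few thousand pulls still give a few hundred events, and similar yields give no hint that ethanol has stripped or precipitated most of the available DNA.

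I do wonder whether pulling makes these plateaus measurements of strained DNA. To explain the switch, though, strain would have to produce a reproducible tenfold difference between solvents. The amine contacts limit the load, and substantial unstacking or end fraying should make conductance fall sharply, ending the plateau. Modest strain could broaden or shift the peaks, but the same pulling protocol applies in both solvents, so I doubt it creates the switch.

Ethanol could also change the contacts or the electrostatic environment without changing the helix. Solvent effects on conductance can be appreciable, so that limits how firmly I can assign the mechanism, although it would still be solvent-driven switching.

I'd read this as a working, reversible conductance switch with an ordinary junction yield, most likely going from B-form to a more conductive A-form. Next I'd run circular dichroism on the same duplex in both solvents, looking for a stronger positive band near 265–270 nm and a negative band near 210 nm in ethanol. Then I'd titrate ethanol to see whether conductance and structure change over the same range, and run further cycles with identical plateau selection criteria.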